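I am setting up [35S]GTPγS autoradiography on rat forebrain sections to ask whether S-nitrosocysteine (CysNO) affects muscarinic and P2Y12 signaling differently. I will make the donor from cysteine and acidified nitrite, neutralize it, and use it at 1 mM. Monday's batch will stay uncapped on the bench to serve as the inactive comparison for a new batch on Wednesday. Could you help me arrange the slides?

Treat Monday's batch as an experimental condition. CysNO aged that way suppresses nearly all receptor-stimulated binding in rat brain sections. Against such a reference, you would exaggerate fresh donor's enhancement of muscarinic signaling and could miss its reduction of P2Y12 signaling.

On Monday, also make the synthesis mixture without cysteine and leave it beside the donor. On Wednesday, give adjacent sections buffer, fresh donor, aged donor or aged vehicle for 60 minutes during GDP loading, shielded from light and without dithiothreitol. Measure basal and stimulated binding for both receptors.

If the aged vehicle inhibits, look to the mixture itself, perhaps its pH or oxidants from residual nitrite. If only the aged donor inhibits, CysNO breakdown products become the better suspect. Either result disqualifies the batch, and only a match with buffer clears it.

For specificity, add 1 mM dithiothreitol to parallel sections during labeling, which reverses the fresh donor's effects, and repeat with fresh S-nitrosoglutathione and S-nitroso-N-acetylpenicillamine. Plan your main comparison as fresh donor against buffer.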